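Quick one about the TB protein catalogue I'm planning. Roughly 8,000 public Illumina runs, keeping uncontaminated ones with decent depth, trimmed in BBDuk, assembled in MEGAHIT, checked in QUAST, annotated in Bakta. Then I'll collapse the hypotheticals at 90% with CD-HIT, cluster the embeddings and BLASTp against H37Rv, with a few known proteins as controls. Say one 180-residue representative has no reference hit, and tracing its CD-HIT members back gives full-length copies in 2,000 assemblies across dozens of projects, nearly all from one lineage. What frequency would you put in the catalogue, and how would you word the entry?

The frequency comes from the CD-HIT members, counting each isolate once, over the number of isolates that passed your filters. If nearly all 8,000 runs pass and are distinct isolates, that's about 25%.

With a sequence missing from the reference, I'd ask whether MEGAHIT could have invented it. A misjoin can produce an odd open reading frame in an occasional assembly, but here it would have to build much the same 540 bases from 2,000 separate read sets across dozens of projects, while sparing other lineages run through the same pipeline. That isn't a credible assembly error. TB is clonal, so inherited sequence should follow lineage in just this way, and H37Rv is a single lineage 4 strain with deletions of its own.

The wording should match what you measured, which is a predicted protein, its frequency in your collection and a search against H37Rv's annotated proteins. Give the within-lineage figure too, since the overall percentage depends on which lineages people have sequenced.

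I'd enter roughly 25%, adjusted to your final denominator, and write:

"Lineage-associated hypothetical protein, 180 aa, with no BLASTp hit in the annotated H37Rv proteome at [cutoff]. Full-length copies (90% identity cluster) occur in 2,000 of [N] quality-filtered assemblies ([x]%) from [n] projects, nearly all in lineage [L], where [y]% of assemblies carry it. Function unknown."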